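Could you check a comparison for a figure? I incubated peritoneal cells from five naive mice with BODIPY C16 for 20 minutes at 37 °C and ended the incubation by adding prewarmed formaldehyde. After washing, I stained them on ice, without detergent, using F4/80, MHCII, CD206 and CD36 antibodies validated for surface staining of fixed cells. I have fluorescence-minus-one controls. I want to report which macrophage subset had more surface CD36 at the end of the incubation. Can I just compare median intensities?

Yes, compare the medians. Staining on ice becomes misleading when live cells are kept cold and their CD36 signal is used to predict behavior at 37 °C. MHCII-high peritoneal macrophages add surface CD36 within 20 minutes of warming, and a cold stain can put the subsets in the wrong order for uptake.

Your cells, however, spent the full incubation warm and were fixed at that temperature. Any receptor gained was already in place, and fixation stopped trafficking before the tubes reached the ice. The stain therefore represents the moment you are asking about, and you need no separate temperature comparison.

Gate single cells, then the F4/80-high and MHCII+CD206+ populations. For each population, subtract its own fluorescence-minus-one median from its CD36 median, since autofluorescence differs between macrophage subsets. Plot the two corrected values from each mouse joined by a line, and report the paired difference with a confidence interval. Label the axis as surface CD36 intensity per cell, and give the incubation and fixation conditions in the legend.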